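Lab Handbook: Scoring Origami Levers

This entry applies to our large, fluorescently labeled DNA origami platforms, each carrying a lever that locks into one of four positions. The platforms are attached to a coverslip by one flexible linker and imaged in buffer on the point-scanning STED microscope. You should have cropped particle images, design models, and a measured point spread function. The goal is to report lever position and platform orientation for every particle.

1. Generate thousands of structures covering the four states, so that training includes their natural flexibility.

2. Render clean images using our pixel size and point spread function, varying position and plausible orientation to cover real placements.

3. Render each again line by line, giving every line a new Gaussian displacement from the initial pose, and add photon noise. This is the essential step. Platforms move between lines, and static templates can fit the resulting jagged outline at the lever's expense, even with known optics and limited tilt.

4. Make the jitter span your worst images, because distortion beyond the training range causes errors.

5. Train a joint classifier and denoiser on min–max-scaled pairs. Use cross-entropy plus 100 × mean squared error against the clean image to reward both correct state and correct shape.

6. Zero backgrounds, center, and classify. Afterward, fit only the assigned state's central structure to the denoised image, so orientation cannot compensate for a wrong state.

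7. Test on independently simulated distorted scans and merge confused states, since this adaptation from AFM is unproven for STED.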